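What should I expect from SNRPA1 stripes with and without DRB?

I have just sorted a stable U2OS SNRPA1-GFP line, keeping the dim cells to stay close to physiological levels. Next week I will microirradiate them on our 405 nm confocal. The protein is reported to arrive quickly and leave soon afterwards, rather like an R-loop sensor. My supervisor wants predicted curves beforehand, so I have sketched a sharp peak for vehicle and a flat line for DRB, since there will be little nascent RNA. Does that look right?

I would swap the labels. Expect a nearly flat trace in vehicle and a detectable stripe after DRB.

Your sketch considers binding sites, but a stripe also needs protein that is free to move. Below saturation, enrichment goes roughly as site abundance × affinity × free fraction. In dim cells, most SNRPA1 is probably busy splicing and cannot relocate within minutes. Inhibitors can release it, and extra expression can supply a surplus. Timing that resembles an R-loop sensor proves neither R-loop binding nor that DRB will remove the stripe.

Here is how I would spend the session.

1. Look up the expression level behind the report. Then run your line beside transient transfectants at roughly two to four times its level, where you should see brief, rapid recruitment. Record every nucleus's brightness before firing.

2. Give separate dishes of your line vehicle, 50 μM DRB or 100 nM spliceostatin A for about an hour. Avoid day-long treatments, which can deplete repair proteins such as RAD51.

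3. Keep the laser settings fixed and image immediately. From background-subtracted intensities, calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Values above one mean recruitment and values below one mean exclusion, provided they exceed the scatter in undamaged regions. Confirm that GFP alone is not recruited.

4. Read the conditions together. If higher expression and both drugs bring out a stripe, limited availability is plausible. Photobleach undamaged nuclei to test it, because release should speed recovery. If mobility rises while recruitment falls at comparable damage, transcription-dependent sites become more likely.

5. Repeat this for any other subunit you care about. SF3A3 also belongs to U2, yet it leaves tracks, and these drugs deepen its exclusion.

The free-pool account is an inference from this one protein in this cell type. Even a convincing DRB stripe will not show that endogenous SNRPA1 accumulates in untreated cells.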